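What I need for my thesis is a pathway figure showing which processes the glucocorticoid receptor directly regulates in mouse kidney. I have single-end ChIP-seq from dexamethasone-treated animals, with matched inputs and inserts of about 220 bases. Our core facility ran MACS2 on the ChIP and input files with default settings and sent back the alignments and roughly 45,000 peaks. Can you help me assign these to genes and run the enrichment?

A figure drawn straight from that file could rank pathways using thousands of genes the receptor never binds. When given an input, MACS2 stops estimating local background from the ChIP itself. Wherever the input reads too low, ordinary noise can be called a peak and then acquire a gene.

Settle the peak list first. Make one call with input and one without, both with `--nomodel --extsize 220 -g mm -q 0.05`, and subtract the blacklist. Several times more peaks with input is a warning, as is a collapse at `-q 0.01`.

Then split the peaks into shared and run-specific groups. For each, check summit height against neighboring ChIP coverage, and response element frequency against matched random regions. If the input mostly contributes flat sites lacking the motif, use the no-control set minus obvious input pileups. If it contributes convincing sites or mainly clears artifacts, retain it. This behavior has not been widely tested, so let your own data decide.

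Confirm that Fkbp5 and Per1 remain, and record all counts. Then assign peaks to nearby genes and test enrichment against kidney-expressed genes.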